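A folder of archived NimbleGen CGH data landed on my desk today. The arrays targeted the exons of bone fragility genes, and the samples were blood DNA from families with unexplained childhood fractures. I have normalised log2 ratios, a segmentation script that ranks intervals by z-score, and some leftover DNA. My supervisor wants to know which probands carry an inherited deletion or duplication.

My z-scores grow with the square root of probe count, so a stiff cutoff would favour lengthy, faint artifacts over real single-exon changes. I'll segment loosely, allowing two probes, then insist that a third of each segment's probes (two if it has three) reach +0.5 or −0.8, near a full non-mosaic copy change. Afterwards I'll look through every trace, including uncalled exons, and confirm candidates by qPCR. Those limits are unproven on this platform, so I'll check small known variants and soften the limits if their ratios fall short.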